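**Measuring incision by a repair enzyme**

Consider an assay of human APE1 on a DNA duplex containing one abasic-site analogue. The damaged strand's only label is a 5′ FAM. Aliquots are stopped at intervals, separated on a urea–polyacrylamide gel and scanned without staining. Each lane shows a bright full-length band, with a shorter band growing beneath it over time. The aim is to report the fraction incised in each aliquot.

Bright full-length bands need careful interpretation when a substrate pairs FAM with BHQ1. That quencher can become largely ineffective during denaturing electrophoresis, probably by chemical modification, so corrections borrowed from solution understate cutting.

This strand, however, carries FAM alone and has no quencher to lose. Substrate and labelled product each contain one fluorophore and can be treated as about equally bright per mole, as usual. Subtract the local background from each band, then report P/(P + S), where P is the product intensity and S is the full-length intensity.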